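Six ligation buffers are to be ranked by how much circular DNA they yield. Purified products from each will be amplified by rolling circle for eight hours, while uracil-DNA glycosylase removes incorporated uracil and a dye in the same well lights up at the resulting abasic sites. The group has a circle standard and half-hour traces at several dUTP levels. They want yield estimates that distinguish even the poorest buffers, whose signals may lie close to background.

Choose the dUTP fraction from eight-hour readings, starting near 1%, before comparing any buffers. The reason follows from how the light is generated.

Let f = dUTP/(dUTP + dTTP), and let C(t) be the dUTP plus dTTP consumed by time t. Each incorporated uracil can become one abasic site, so possible sites amount to about f × C(t). With total dye D, the label concentration cannot exceed the smaller of f × C(t) and D. Fluorescence is that label concentration multiplied by the average brightness per label.

Early on, C is small and dye is abundant. Raising f supplies more sites, so half-hour traces favor high fractions.

Later, that benefit runs out. For D = 50 µM and C = 1 mM, sites exceed dye once f passes 5%. Dense labels can also quench each other and weaken the duplex that makes them bright, whereas sparsely labeled product can go on gaining signal. Expect high fractions to lead for roughly 100 minutes and fractions below about 2% to finish ahead.

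This argument makes a reversal plausible, but it neither proves the mechanism nor predicts those two figures, which rest on limited evidence. The optimum must therefore be measured.

1. Amplify the standard at f = 0, 0.5, 1, 2, 10 and 100%. Use 1 mM dUTP plus dTTP, 1 mM of every other nucleotide, 50 µM dye and 20 U/mL glycosylase at 37 °C.
2. Collect eight-hour curves, subtract the f = 0 signal and order the conditions by endpoint.
3. Inspect the curves for high-fraction plateaus and continued low-fraction growth. Extend downward if 0.5% leads, then replicate the top fraction and those flanking it.
4. Build an eight-hour standard curve at the chosen fraction, confirm that the weakest samples clear background, and convert each buffer's signal to circle yield.

Repeat the titration if the template, enzyme, dye or nucleotide concentration changes, and do not transfer the low fraction to brief or synthesis-limited reactions.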